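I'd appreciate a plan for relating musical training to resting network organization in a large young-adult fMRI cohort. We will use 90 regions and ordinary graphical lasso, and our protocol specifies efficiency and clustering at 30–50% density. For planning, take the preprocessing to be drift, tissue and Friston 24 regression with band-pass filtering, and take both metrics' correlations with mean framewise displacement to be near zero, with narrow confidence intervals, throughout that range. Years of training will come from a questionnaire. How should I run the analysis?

Go ahead with ordinary graphical lasso as you have specified it.

The concern with this estimator arises in sparse graphs. In young adults with 90 regions, global metrics remain correlated with head motion at about 5–25% density, even after 24 motion terms are removed. There you would regress out the global signal before fitting and show both versions, because a difference in movement could look like an effect of training.

Your graphs are denser, where such correlations are weak. Density alone would not quite settle the matter, but your metrics' correlations with displacement are near zero and narrowly bounded across your whole range. That leaves no meaningful dependence for global signal regression to reduce.

1. Extract the 90 regional series for each participant. Regress out linear and quadratic drift, white matter and cerebrospinal fluid signals, and the Friston 24 terms.
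2. Filter the series to 0.01–0.1 Hz.
3. Fit graphical lasso to those 90 series. There is no reason to append a global-signal node, which does not alter motion correlations anyway.
4. Tune each participant's penalty to densities from 30% to 50% in 2% steps. Matching density keeps differences in edge count from being read as differences in organization.
5. Calculate efficiency and clustering at each density. Decide beforehand whether to average across the range or test each density with a correction for multiple comparisons.
6. Regress each metric on years of musical training, with your planned demographic covariates, and give the slopes with confidence intervals.
7. Include the displacement correlations and their intervals in the paper, along with the densities they cover, so that readers can see why no further correction was needed.

A later project using sparser graphs would call for a fresh motion check at those densities. For this one, keep the protocol and use the plain fit for the musical training test.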